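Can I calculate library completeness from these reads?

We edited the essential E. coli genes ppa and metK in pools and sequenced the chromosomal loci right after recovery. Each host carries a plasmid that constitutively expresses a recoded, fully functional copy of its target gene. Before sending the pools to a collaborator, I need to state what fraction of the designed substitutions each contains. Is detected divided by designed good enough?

Yes, it is. Sampling straight after recovery causes trouble when presence is taken as proof that an essential gene still works. Lethal variants are then still draining away at gene-specific speeds, and you would need further growth until the losses stopped. Your plasmids supply the essential functions, so an inactive chromosomal copy does not doom its cell, and you are only asking what the pools contain. Use your existing reads, with comparable depth per variant and the same detection threshold for both genes. Report that fraction as library coverage and send the pools.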